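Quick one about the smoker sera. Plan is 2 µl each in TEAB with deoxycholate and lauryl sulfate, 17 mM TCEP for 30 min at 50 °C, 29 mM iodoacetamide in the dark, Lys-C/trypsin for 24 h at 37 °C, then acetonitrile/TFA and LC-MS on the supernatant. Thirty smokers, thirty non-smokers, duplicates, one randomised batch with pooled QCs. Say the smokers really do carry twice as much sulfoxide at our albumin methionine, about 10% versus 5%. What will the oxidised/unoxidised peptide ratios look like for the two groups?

Your true fractions correspond to oxidised/unoxidised ratios of 0.111 and 0.053, a 2.1-fold difference. The main thing that could shift them is sulfoxide formed during preparation, particularly over 24 hours at 37 °C. That would add to both groups and compress the fold difference, and consistent duplicates or pooled QCs would not reveal it.

The size matters, though. If preparation oxidised 2% of the remaining methionine, you would see about 0.134 and 0.074, or 1.8-fold. At 5%, you would see 0.17 and 0.11, still about 1.6-fold. It would take around 20% to shrink the contrast to 1.2-fold. Methionine reacts slowly with air alone and mostly needs peroxides, metals or light. With fresh reagents, closed tubes and TCEP scavenging oxidants early on, my rough expectation is a few percent at most. TCEP is also a poor reductant of methionine sulfoxide under these conditions, so it should not erase your difference.

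The two peptide forms may also ionise differently, but that scales both groups alike. Any oxidation in the electrospray source appears at the unoxidised peptide's retention time, so integrate the earlier-eluting sulfoxide peak or doublet.

You should see smokers clearly higher, at roughly 0.11 to 0.14 against 0.05 to 0.08 in non-smokers, assuming similar response factors. That is close to twofold, probably slightly under, and the plan is sound for this comparison. You would only need isotope-based correction if you wanted to report exact in vivo percentages.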